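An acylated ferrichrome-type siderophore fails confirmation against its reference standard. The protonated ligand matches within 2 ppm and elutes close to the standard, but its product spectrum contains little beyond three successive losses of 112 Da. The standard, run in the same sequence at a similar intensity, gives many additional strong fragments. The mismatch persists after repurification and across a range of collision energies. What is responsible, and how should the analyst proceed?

The sample is most likely a geometric isomer of the standard, such as ferrirhodin (cis) rather than ferrirubin (trans). The iron-free cis form mainly sheds its three anhydromevalonyl groups (112.052 Da each). The trans form also expels an internal hydroxyornithine (130.074 Da) while keeping all three acyl groups, and gives a richer spectrum.

1. Run authentic ferrirhodin and ferrirubin as iron-free ligands (m/z 958.5), comparing their spectra with the sample at identical collision energies. Strong 828.399 indicates trans. Use resolving power near 100,000 if possible, since cis gives a weak 828.410 (acyl plus water loss).
2. Co-inject the sample with each on a shallow C18 gradient. The correct standard should give one symmetrical peak, and the other a shoulder or doublet.
3. If the pattern is intermediate or neither matches, establish the geometry by NMR with ROESY on about 1 mg of free ligand or gallium complex.

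Meanwhile, report the probable cis isomer, assigned by MS/MS, and leave the confirmation tolerances unchanged.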